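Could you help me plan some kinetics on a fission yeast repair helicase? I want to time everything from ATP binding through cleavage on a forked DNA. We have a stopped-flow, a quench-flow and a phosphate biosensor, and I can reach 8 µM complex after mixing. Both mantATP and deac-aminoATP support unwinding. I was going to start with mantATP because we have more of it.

Let the two diphosphates decide. A product that falls off loses its fluorescence enhancement, which can flatten or even reverse the small rise from an earlier conformational step.

1. Measure each diphosphate's association rate constant with helicase-fork complex, and its dissociation rate constant by ADP chase. Calculate Kd = koff/kon.

2. Look for a Kd far under your 8 µM. Occupancy is roughly [E]/([E] + Kd), so 2 µM gives 80%, while 8 µM gives only half. Prefer the tighter product, provided its triphosphate binds several times faster than the subsequent step. This choice matters most.

3. React 1.5 µM triphosphate with 8 µM enzyme and saturating fork. Repeat with diphosphate, expecting the same final fluorescence.

4. Time cleavage and phosphate release. If both follow a slow optical phase, either chemistry or something earlier is limiting.

5. Separate those possibilities with ATPγS bearing your chosen dye, after confirming negligible hydrolysis. A pre-cleavage phase should persist, plateau in rate as enzyme increases, and survive with a single-isomer label.

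Report the rates as belonging to that analog.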